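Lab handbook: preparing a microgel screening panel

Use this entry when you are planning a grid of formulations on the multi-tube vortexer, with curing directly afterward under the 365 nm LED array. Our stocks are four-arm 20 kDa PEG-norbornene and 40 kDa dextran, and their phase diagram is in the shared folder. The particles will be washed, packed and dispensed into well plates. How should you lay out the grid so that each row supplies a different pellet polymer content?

Most people would first assign one tie-line to each row, expecting its PEG-rich endpoint to set the content. For mixtures cured right after vortexing, that can leave large differences within rows and little difference between them.

1. Assign one overall PEG concentration to each row, such as 2.2, 3.2, 4.2 and 5.2 wt%. Pellet content is linear in overall PEG, so even steps give evenly spaced levels.

2. Choose dextran concentrations around 25–35%, using the diagram to keep every mixture in the two-phase region.

3. Use 5 mM LAP and the same dithiol peptide at a thiol:norbornene ratio of 0.75 throughout, so that one calibration covers the panel.

4. Vortex only as many tubes as the array can cure together, then expose them immediately. A long wait for a later run can raise a tube's polymer content.

5. Wash, swell overnight in deionized water and spin at 20,000 rcf for an hour. Rest overnight and decant. Uniform packing matters because water between particles counts toward pellet mass.

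6. Measure content by thermogravimetry, fit it against overall PEG and label the rows from that line.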